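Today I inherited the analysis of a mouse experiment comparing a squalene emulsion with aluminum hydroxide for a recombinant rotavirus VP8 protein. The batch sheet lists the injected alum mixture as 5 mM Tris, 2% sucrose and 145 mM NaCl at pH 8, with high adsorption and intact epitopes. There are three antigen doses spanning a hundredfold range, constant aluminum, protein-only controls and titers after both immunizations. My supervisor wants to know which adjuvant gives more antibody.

These titers come from serially diluting serum from each mouse, and they reflect the whole injected formulation, including its buffer. That can matter when alum is prepared in nearly salt-free buffer on the strength of adsorption alone. It may then immunize poorly and hand its competitor an easy win.

Here the sheet gives 145 mM NaCl in the mixture as injected, so dilution by the adjuvant stock is already counted. The salt contributes ½(145 + 145) = 145 mM to ionic strength, and Tris adds a few more. That is near physiological, so the concern does not apply and I can analyze the experiment as it stands.

I will log-transform the titers and fit adjuvant, antigen dose and their interaction separately for each bleed. I will check that alum improves on protein alone, then report emulsion-to-alum ratios of geometric mean titers with 95% confidence intervals. The prime and boost results will both go to my supervisor, since the ranking can differ between them. I see no reason to reformulate or request more mice.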